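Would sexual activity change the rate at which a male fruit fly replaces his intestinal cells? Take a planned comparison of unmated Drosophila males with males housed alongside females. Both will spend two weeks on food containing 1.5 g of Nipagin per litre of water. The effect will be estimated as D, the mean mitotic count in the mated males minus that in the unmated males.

Each count reflects both fly and vial. Hence D = E + a − b, where E is the true effect and a and b are the contributions of mated and unmated vials. Plain subtraction assumes a = b.

Virgin female Drosophila vials repeatedly develop mucous film on one facility's preserved food. If unmated males' vials do too, and film stimulates division, D underestimates E.

Therefore inspect both groups daily. If surfaces stay clear, keep the food. If film forms, test 3 g of Nipagin per litre of water against the usual dose in both groups, matching solvent.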